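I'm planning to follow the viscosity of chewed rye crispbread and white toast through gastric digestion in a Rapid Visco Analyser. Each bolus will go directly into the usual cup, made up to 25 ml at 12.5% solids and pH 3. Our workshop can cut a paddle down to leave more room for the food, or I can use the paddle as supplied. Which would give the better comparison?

Both options put a cohesive lump and a runny liquid inside a wall with nothing to catch on. Pushing on a lump that is free to move tends just to move it. To pull it apart, you probably need a stationary surface resisting while the moving one pushes.

Here the paddle can carry the bolus round and round, and cutting it down probably makes that easier. Disintegration would come late and the readings would represent the digest poorly, with an error of unmeasured size and sign. You could end up attributing to rye a difference caused by poor mixing.

So use the full paddle, but modify the cup as well. Attach three plastic baffles measuring 1 × 1 × 50 mm upright on the inside wall, at 120° intervals. They bring the minimum clearance down from 1.9 mm to about 1 mm. Check that the paddle spins freely and that the attachment withstands warm acid, then run at 120 rpm and 37 °C, confirming in a pilot that no bolus is being carried.

The tighter gap will give brief spikes, probably as fragments larger than about 2 mm catch. Record every second and keep them, because the time at which they stop suggests which food disintegrates sooner. Read comparative viscosity from the baseline beneath them.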